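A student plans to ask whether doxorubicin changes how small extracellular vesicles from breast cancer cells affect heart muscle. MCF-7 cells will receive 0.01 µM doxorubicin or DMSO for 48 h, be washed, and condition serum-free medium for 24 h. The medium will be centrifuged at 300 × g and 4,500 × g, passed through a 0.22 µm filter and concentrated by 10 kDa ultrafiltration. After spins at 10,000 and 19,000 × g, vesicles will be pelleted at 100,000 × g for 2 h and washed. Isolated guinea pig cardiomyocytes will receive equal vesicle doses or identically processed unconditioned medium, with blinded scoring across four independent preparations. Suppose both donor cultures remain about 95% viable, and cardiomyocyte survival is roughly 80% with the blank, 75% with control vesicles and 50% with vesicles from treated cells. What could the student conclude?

Let's start with what differential ultracentrifugation was built for: fluid from largely healthy cells, where small sedimenting particles are mostly secreted vesicles. It relies on little debris and little serum material. Do we have that? With 95% viability in both cultures, serum-free conditioning, clearing spins and filtration, we do. Some protein complexes will still pellet, so we have a vesicle-enriched fraction, but a large excess of apoptotic debris is unlikely.

Could we simply be transferring doxorubicin? Our blank wouldn't reveal that, so let's size it. If we assume 20 mL at 10 nM, we start with only 200 pmol. Even if a generous 1% survived the washes inside vesicles and reached 1 mL of cardiomyocyte medium, we would have roughly 2 nM. Rapid killing of adult cardiomyocytes generally takes micromolar concentrations, so carryover is an unlikely explanation.

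Provided the difference holds across the four preparations, we can conclude that doxorubicin makes the MCF-7 small vesicle fraction more harmful to isolated guinea pig cardiomyocytes at equal dose. Survival falls 25 percentage points below that with control vesicles, which themselves differ little from the blank. We haven't yet identified the responsible cargo or shown that this happens in an intact heart.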